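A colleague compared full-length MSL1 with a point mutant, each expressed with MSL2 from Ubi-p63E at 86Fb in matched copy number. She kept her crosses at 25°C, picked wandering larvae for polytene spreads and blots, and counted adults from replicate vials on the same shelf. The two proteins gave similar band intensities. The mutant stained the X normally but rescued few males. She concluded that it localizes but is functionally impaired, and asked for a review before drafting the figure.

Her reading is sound, and she can draft the figure as planned.

Pairing spreads with survival becomes risky when the larvae are grown at 18°C for better chromosomes and the adults develop at 25°C. Proteins made directly from Ubi-p63E can accumulate to higher levels in the cold, unlike the usual GAL4/UAS pattern, although support for this is limited to MSL1 with MSL2 at 86Fb. In that arrangement, convincing staining might depend on extra protein that the animals in the survival test never had.

Here, every animal developed at 25°C. Staining, abundance and survival therefore describe the same rearing condition, and a blot comparing temperatures would add nothing to her claim.

The ordinary analysis applies. She should score X staining blind to genotype with identical imaging settings, treating each larva as a replicate. She should express rescue as the number of males relative to an appropriate sibling class, with uncertainty across crosses. Showing the blot beside those panels supports her conclusion that the mutant is present and reaches the X, yet works poorly.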